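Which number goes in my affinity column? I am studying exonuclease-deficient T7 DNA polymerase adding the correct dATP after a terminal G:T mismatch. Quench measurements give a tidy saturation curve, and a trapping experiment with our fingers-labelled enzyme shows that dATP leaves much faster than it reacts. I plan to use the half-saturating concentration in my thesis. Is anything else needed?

Yes, you need a binding titration. Fast release makes the midpoint equal the net Kd only if nucleotide does nothing further to the rate. If another dATP binds weakly and stimulates incorporation, you could underestimate affinity by as much as tenfold or so.

Load your labelled enzyme with excess mismatched DNA bearing a dideoxy end. Add dATP starting far below the kinetic midpoint, correct fluorescence for dilution and inner filtering, and fit the net Kd.

Next, hold free magnesium steady and fit stopped-flow rates to kobs = kclose[dATP]/(Kground + [dATP]) + kopen. Your trapping rate should equal kopen, and the titration should agree with Kground/(1 + kclose/kopen), where Kground is the Kd before closure.

Run that series on the normal primer too, since losing the hydroxyl could itself cause a discrepancy. Fit these traces and matching quench data globally, adding nucleotide activation only if necessary. Support for that mechanism is indirect and limited to one enzyme–mismatch pair.

Tabulate the net Kd with its primer, and give Kground and the kinetic midpoint their own columns.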